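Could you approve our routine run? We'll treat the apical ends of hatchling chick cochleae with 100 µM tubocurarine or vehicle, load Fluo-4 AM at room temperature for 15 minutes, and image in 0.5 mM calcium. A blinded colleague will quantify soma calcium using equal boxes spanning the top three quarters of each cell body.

Those boxes lump different territories together, and an unchanging territory waters down a change next door. Thawed cartilage microtissues can score as mostly viable with their whole surface dead, because the healthy core supplies most of the count.

Your equivalent of that core lies under the cuticular plate. Including it will make tubocurarine's effect on the soma look too weak.

Move the boxes before you run. The upper soma appears to store dye in organelles, even after your short loading, and remains bright when transduction stops. On lengthwise reslices, have your colleague measure from mid-cell to just inside the base, starting lower in all groups if puncta intrude. Breaking tip links roughly halves that signal, and tubocurarine should leave about 40%.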